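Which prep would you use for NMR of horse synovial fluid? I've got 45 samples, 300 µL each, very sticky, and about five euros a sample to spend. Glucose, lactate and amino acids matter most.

I'd use methanol precipitation, which removes protein and much of the sticky hyaluronan well within budget. Spin out cells, then add 800 µL of cold methanol to 200 µL of fluid. Vortex hard, leave at minus 20 °C for 30 minutes and spin at 14,000 g for 15 minutes.

Dry a fixed volume of supernatant and redissolve in 550 µL of 100 mM phosphate in D2O, pH 7.4, with 0.25 mM DSS, or 200 µL for 3 mm tubes. Use 1D NOESY presaturation. Weigh your aliquots, since the fluid pipettes badly, and test spike recovery on pooled leftovers first.

If volatiles matter, use hyaluronidase followed by prewashed 10 kDa filters, although that may exceed your budget. For relative comparisons alone, diluting, spinning and running CPMG is quicker.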